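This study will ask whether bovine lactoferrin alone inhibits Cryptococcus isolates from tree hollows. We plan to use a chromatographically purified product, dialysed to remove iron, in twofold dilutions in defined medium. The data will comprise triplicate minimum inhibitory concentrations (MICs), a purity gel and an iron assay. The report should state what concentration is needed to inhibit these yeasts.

The customary analysis treats the MIC of pure, iron-poor protein as the value for lactoferrin generally, but it may describe only that product. Such material can be about eightfold less potent than dairy powder depleted identically. This unexplained gap is known from few products, so we cannot predict where ours will fall.

We will therefore test our lot beside a dairy powder, preferably one of known activity, using the study's isolates and medium. Measurable MICs agreeing within replicate variation will allow the survey to proceed.

A larger difference will trigger a joint assay of both products in untreated, depleted and iron-loaded states. Doses will be based on protein measured after dialysis. Saturation will be calculated from ICP-MS iron, allowing two sites per molecule. Contrasts within products will estimate the iron effect, and the contrast between depleted products will estimate the source effect. Convergence through improvement of the weaker product will implicate iron, whereas separation at similarly low saturation will indicate another difference.

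We will select the survey lot by measured potency and report every MIC against its lot number.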